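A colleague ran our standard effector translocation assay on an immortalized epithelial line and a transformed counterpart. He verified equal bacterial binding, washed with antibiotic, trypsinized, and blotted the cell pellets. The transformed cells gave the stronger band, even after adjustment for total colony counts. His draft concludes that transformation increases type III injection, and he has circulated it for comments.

The conclusion needs an uptake measurement. Transformed cells could bind equally yet internalize severalfold more bacteria, whose effector would survive trypsin and might dominate the band. Adjusting for pooled colonies leaves that contribution in place.

He should immunostain parallel infections for exposed bacteria, then permeabilize and stain all bacteria in another color. Total minus exposed gives the internal count. He can then compare the lines' internal and external counts per cell against their bands. If signal follows internal numbers, the draft should say that increased effector accompanies increased internalization, leaving injection unresolved.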